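# Choosing where to measure Fluo-4 in the hair cell soma

When imaging hair cells loaded with Fluo-4 AM, you might expect the dye to be mostly cytosolic and the upper soma, nearest the transduction channels, to respond most. Instead, the punctate zone under the cuticular plate stays bright after tip links are broken, while the bundle and lower soma dim. The upper soma's lack of response is known only from example images and single-cell profiles. The likely reason is that dye trapped in mitochondria and endocytic compartments does not report cytosolic Ca2+, although detector saturation or locally maintained Ca2+ could look the same.

Breaking tip links before loading, with 5 mM EGTA in Ca2+-free solution for 5 minutes, roughly halves fluorescence in the lower soma and bundle. Blocking transduction channels with 100 µM tubocurarine from before loading onward also lowers both signals, by more than half. Reduced dye uptake could contribute to these drops, so load first when checking your own preparation.

These effects hold in the mid-apical cochlea of newly hatched chicks, at room temperature in 0.5 mM Ca2+. Whether they extend to mammalian or vestibular cells, or to other indicators and loading methods, isn't established. Neither is the upper soma's response to channel block.

1. **Load at room temperature by default.** This appears to trap less dye than 37°C, though the benefit is unquantified. Use 10 µM Fluo-4 AM for 15 minutes, then wash for at least 15 minutes. Look for diffuse fluorescence in the lower soma as the sign that loading is working. Expect apical puncta to remain.

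2. **Start by measuring the lower half of the soma.** This region detects the loss of transduction, though it tells you nothing about apical cytosol and isn't established as better than a whole-soma measurement. It is working if it excludes the puncta and dims when transduction stops.

3. **Check the boundary.** Plot bundle-to-base intensity profiles in several cells per group. Gain that reveals bundles saturates the soma, so lower it here. If puncta extend past halfway, first try lowering the top edge of your measurement box. This adjustment is untested, so confirm that the smaller box still responds.

4. **Compare regions in the same cells.** After loading, image at non-saturating gain before and after tubocurarine or EGTA, returning EGTA-treated tissue to normal Ca2+ before imaging. Measure the upper, lower and whole soma, and run a sham treatment alongside.

Let the comparison with the sham decide. If neither half dims, check transduction and dye loading before going further. If both halves dim equally, the usual whole-soma measurement will do. If the lower half dims more, measure there.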